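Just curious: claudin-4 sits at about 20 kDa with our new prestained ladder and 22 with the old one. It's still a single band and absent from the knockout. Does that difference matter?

No, it doesn't matter. A single band that disappears in the knockout is much better evidence of identity than its apparent size, and both readings are normal for claudin-4, which is predicted at about 22 kDa and often runs a little below that.

Prestained markers carry dyes that alter their migration, so their stated sizes are approximate and vary with brand, lot and gel system. A 2 kDa disagreement between ladders is routine.

Carry on as you are, note which ladder you used, and label figures with the actual marker positions. If you cut membranes, leave a little extra room around the band until you're used to the new ladder.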